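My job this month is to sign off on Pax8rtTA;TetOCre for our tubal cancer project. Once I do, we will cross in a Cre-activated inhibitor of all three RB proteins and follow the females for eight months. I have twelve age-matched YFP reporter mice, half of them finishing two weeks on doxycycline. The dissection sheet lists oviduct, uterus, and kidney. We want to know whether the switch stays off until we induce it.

That sheet follows Pax8 expression, but I also need to ask where losing RB function would hurt. This driver recombines in thymic epithelium without doxycycline, even with a spotless oviduct, and RB family inactivation can enlarge the thymus enough to kill within roughly two months.

I will add ovary and thymus, above all from the untreated mice. On keratin-stained thymic sections, I will divide YFP-positive epithelial cells by all epithelial cells. Published evidence is limited, so our own colony needs measuring. Any labeling means piloting the real genotype, with and without drug, before promising eight months.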